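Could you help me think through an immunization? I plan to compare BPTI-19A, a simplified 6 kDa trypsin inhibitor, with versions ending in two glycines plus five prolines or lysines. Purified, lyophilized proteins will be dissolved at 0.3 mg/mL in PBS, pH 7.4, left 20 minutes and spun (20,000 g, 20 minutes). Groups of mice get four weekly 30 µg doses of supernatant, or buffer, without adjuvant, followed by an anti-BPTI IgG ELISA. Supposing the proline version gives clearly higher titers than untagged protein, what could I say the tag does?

The obvious reading is that the proline tag makes BPTI-19A more immunogenic, since the dose, schedule and preparation match and neither group gets adjuvant.

What could undo that as a statement about soluble protein is aggregation. Aggregates can be much better immunogens than monomers, and although your spin removes precipitate, it would leave small oligomers in the supernatant. For that to explain the result, though, the added residues would have to make the protein associate appreciably more than its parent does. Tags that do this are typically hydrophobic stretches, such as runs of isoleucine, that pack together or form beta sheets. Five prolines are a poor candidate. They form a short, extended, well-hydrated segment and lack the backbone amide hydrogens needed to build a sheet. The lysines should likewise favor solubility by adding charge repulsion. You are also working at only about 50 µM with a small, soluble protein, freshly dissolved and cleared in the same way for every group. Tag-driven aggregation is therefore an unlikely explanation.

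The straightforward reading holds. You could say that adding two glycines and five prolines to the C-terminus increases the anti-BPTI IgG response in these mice without adjuvant, and report the ratio of geometric mean titers with its confidence interval. The experiment would establish that the tag enhances the response, while leaving open whether it does so through uptake, processing or T-cell help.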